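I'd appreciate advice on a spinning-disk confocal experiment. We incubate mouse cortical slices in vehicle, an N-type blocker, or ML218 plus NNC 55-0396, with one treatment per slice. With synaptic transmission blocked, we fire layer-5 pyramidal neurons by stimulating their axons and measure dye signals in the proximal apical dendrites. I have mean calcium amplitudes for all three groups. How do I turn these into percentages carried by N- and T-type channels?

Each transient arises when a spike invades the dendrite and opens several channel types, to an extent set by its height and width. Your drugs can alter both. The T-type pair can lower the spike, probably reducing entry elsewhere too. N-type block can broaden it by removing BK potassium channel activation, even increasing total calcium. Using separate groups does not remove either problem, and since findings vary by lab, you should check your own slices.

1. Most importantly, image voltage at the same dendritic position after identical incubations, using a detector capable of 20 kHz. Start with 8–10 cells per group, though unpaired comparisons may need more.
2. Compare spike shapes, especially 0–0.5 ms after the peak. Add before-and-after recordings for height, because uncalibrated dye amplitudes vary between cells.
3. If calcium rises or widening starts early, add groups given 1 μM iberiotoxin alone or followed by the calcium blocker. Calculate 1 − mean(both)/mean(iberiotoxin), which applies to the broadened spike.
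4. If the spike shrinks, report both reductions and try a chemically unrelated blocker.

Treat 1 − mean(drug)/mean(vehicle) as a channel's approximate share only for selective block with an unchanged local spike.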